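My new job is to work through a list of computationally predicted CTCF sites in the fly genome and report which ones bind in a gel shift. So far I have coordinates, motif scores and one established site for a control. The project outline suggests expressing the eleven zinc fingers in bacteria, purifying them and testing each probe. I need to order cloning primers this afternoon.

What stands out is that the outline asks about CTCF but tests only part of it. Although the fingers recognise the motif, on their own they can miss sites that the full-length fly protein shifts. My positive control would not necessarily warn me, since it might be a site the fragment handles well.

So the primers should span the whole coding sequence. I'll fuse it to GST, express it in E. coli and verify that the roughly 120 kDa product is intact. Its size is no reason to truncate it, as bacteria yield enough active material, and I can lower the induction temperature if it breaks down.

I'll run increasing amounts against each candidate, alongside GST alone, unrelated DNA and the established site. Rejecting a prediction requires no shift anywhere in that series while the established site shifts. An empty fingers-only lane leaves the question open.

How often the fragment misses is not well established. If I want to know for my list, I can test both proteins at equal molarity.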